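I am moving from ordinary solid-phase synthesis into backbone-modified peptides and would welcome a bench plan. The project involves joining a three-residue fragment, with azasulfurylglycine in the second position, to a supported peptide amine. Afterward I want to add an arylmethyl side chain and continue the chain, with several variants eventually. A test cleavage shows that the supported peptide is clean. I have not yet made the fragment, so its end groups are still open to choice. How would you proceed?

Design the route so that the sulfonyl-bound hydrazide nitrogen never carries hydrogen while the acid is activated. A conventional coupling of the unsubstituted fragment can attach its first residue and drop the other two, sometimes on most of the chains. Temporary Fmoc protection in step 2 is therefore the decisive operation. Use room temperature except where noted.

1. Build the fragment as a tert-butyl ester with N-terminal Alloc, which will tolerate both piperidine and alkylation.
2. Cover the hydrazide nitrogen by adding 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane. Hold at 0 °C for 1 hour, stir for 18 hours at room temperature, and purify by chromatography. Plan on roughly 70% yield.
3. Unmask the acid with equal volumes of TFA and dichloromethane for 90 minutes.
4. Agitate the resin in DMF for 18 hours with 1.25 equivalents each of fragment, DIC and HOBt. Cap with acetic anhydride while Fmoc is still present.
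5. Take Fmoc off with two 30-minute portions of 20% piperidine in DMF.
6. Examine a test cleavage by LC-MS. Subtract 94 Da and the fragment's C-terminal residue mass from the unsubstituted target to locate any deletion product. A Kaiser test cannot distinguish the two.
7. Add the arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide, both at 3 equivalents, in DMF for 18 hours. Run LC-MS again. Up to about a tenth may be doubly alkylated, so weigh that peak against unreacted material before trying a second round.
8. Strip Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF for 2 hours, and repeat once. Rinse with 0.5% sodium diethyldithiocarbamate so that elongation proceeds properly.

Loss of the nitrogen's proton probably starts the breakdown, but this remains unproven and rests on a single peptide family. Let step 6 tell you how yours behaves.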